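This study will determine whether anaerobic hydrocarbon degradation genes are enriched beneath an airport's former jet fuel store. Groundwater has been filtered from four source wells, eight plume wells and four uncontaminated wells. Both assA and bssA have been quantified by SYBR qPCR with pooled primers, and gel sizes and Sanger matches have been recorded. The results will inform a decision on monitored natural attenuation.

Conventional analysis accepts a band and Sanger match as proof of specificity, but both can miss diverse, similarly sized unrelated products that add to SYBR fluorescence. We will therefore regard counts as potentially inflated pending these steps.

1. Uncontaminated wells will define background, and values near it will not indicate enrichment.
2. High, low and background products will be deep-sequenced, with every primer adapter-tagged at its qPCR proportion.
3. Merged, quality-filtered reads will be clustered at 97% identity and searched against a general nucleotide database.
4. Candidates meeting 70% identity and coverage will undergo annotation review and placement in a reference tree rooted with pyruvate formate lyase.
5. Each count will be multiplied by f = target reads / total filtered reads, with unresolved reads alternately included as target and excluded. This is a sensitivity analysis, since library preparation alters proportions.
6. Low f, or loss of the difference from background, will trigger primer redesign from confirmed site sequences and retesting.

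Alkylsuccinates and benzylsuccinates will be measured as evidence of activity. Absent genes or metabolites will not be taken to exclude degradation.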